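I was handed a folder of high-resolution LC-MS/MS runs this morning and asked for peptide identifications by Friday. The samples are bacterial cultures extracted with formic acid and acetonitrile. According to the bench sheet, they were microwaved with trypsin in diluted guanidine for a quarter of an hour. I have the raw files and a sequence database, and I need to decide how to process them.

That digest probably left many sites uncut. My habitual two missed cleavages could cost me over half the peptides, and I would never see it in the output because those sequences would go unscored. I'll calculate M = z × (m/z − 1.0073) for everything fragmented and look for a heavy population beyond 3,000 Da. I'll begin at five missed cleavages, making room for 6,000 Da peptides and their lengths and charges. Since the gain isn't guaranteed, I'll compare two through five at 1% FDR, extend if needed, and keep the lowest setting where counts flatten.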